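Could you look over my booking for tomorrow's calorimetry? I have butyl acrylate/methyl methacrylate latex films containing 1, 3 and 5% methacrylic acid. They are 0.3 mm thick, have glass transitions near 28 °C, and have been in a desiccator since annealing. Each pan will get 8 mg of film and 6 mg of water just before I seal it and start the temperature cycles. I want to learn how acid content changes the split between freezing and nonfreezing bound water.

Your films go from desiccator to calorimeter with only minutes of water contact. That is probably too short for penetration, and cycling will not reliably make up the difference. The freezing bound fraction could appear to be zero in all three, with total bound water low by up to about half.

Move the booking back a week. Today, weigh the dry pieces and cover them generously with deionized water. Blot and weigh companions each day. If any composition has not leveled off by day seven, present the comparison as applying to that soak time.

On the day, seal each wet piece hermetically and take its gain over dry mass as total water. Program heating, cooling, heating and a measured cooling, all at 5 °C/min across −60 to 60 °C.

Calculate free water from the exotherm near −20 °C and freezing bound water from the signal around −40 to −50 °C, dividing heat by your declared crystallization enthalpy. Hydrophilic comonomers such as yours can split the colder signal, so count both parts. Nonfreezing water is the balance. Normalize to dry mass, and extend the soak before accepting any zero.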